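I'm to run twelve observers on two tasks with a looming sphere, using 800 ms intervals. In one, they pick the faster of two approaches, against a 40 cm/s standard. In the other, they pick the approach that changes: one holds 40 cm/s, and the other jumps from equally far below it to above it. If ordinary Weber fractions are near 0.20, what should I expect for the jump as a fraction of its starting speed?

Before guessing, I should ask whether the quantity I'm scoring is the one people need in order to answer. I'd be measuring a difference inside one stimulus, while they choose between two. Whenever a smaller difference between the alternatives gives the answer away, crediting observers with the larger one makes them look less sensitive than they are.

My jump runs from 40 − d to 40 + d. Someone could miss it entirely and just choose the approach that finishes faster. With ordinary sensitivity, that person needs d = 8 cm/s, a jump from 32 to 48. I'd write down 16/32, or 0.50, and announce a large deficit in someone who has none. Comparing the changes within the two intervals is more efficient, but with independent, equal noise on each estimate it still takes a full jump 1.41 times the ordinary threshold. So I'd expect roughly 0.33 to 0.50 with no loss of sensitivity at all.

The comparable threshold is the between-interval difference, (end speed − 40)/40, and there the prediction is 0.14 to 0.20. I'll fit accuracy against d, fit the ordinary task against its increment Δ, and read both at 75% correct. The full jump can go in a labelled second analysis. Then I'll estimate d/Δ within observers, and suggest a real cost only if its confidence interval lies above 1.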